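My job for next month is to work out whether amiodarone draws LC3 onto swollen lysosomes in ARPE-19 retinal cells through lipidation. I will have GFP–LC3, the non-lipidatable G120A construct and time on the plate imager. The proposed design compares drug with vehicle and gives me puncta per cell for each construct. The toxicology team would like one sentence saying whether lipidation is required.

The word "required" is more than this design can deliver. G120A stays mostly diffuse in wild-type HeLa cells during Zika, dengue or poliovirus infection, yet it forms puncta in infected ATG5 knockouts. I can't assume that a drug in retinal cells does the same, so I'll begin with a blot.

I'll extract drug-treated and vehicle-treated cells with saponin and probe what stays behind for endogenous LC3, with a membrane loading control. A stronger LC3-I band would tell me to distrust a diffuse mutant. A gain in LC3-II alone would fit lipidation dependence, and I could stop there if the team only wanted "consistent with". Since they want the strict claim, I need an ATG5 knockout either way.

My first task with that line is to give it 50 μM chloroquine and make sure no LC3-II appears. Next I'll put each construct, on its own, into knockout and parental cells at matching levels. Each of those four gets vehicle, amiodarone or two hours of starvation, making twelve conditions. Starvation should produce new puncta in just one of them, the parental cells with normal GFP–LC3.

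For the analysis, I'll subtract each line and construct's own vehicle count from its treated count per cell. I also need LAMP1 and p62 stains. Cells without ATG5 accumulate p62, and it binds G120A, so the imager could mistake aggregates for decorated lysosomes. LAMP1 will also show whether the swollen lysosomes still develop in the knockout.

If they do, and only normal GFP–LC3 in parental cells responds, I'll tell the team the evidence supports a requirement. If both constructs reach them in the knockout, I'll say lipidation is dispensable there, and extend that to ordinary ARPE-19 cells if retained LC3-I also rose.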